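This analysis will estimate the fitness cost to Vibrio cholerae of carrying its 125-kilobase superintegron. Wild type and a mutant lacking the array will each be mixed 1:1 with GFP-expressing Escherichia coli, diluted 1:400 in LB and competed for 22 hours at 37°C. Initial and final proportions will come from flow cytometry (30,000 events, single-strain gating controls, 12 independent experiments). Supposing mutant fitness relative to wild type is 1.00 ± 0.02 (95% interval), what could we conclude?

What the cytometer actually sees is green particles and dark particles, so I am counting Vibrio as whatever passes the scatter gate without fluorescing. Debris or E. coli that have lost their signal could land there too. Could that hide a cost? A modest dark background shared by both competitions would shrink a difference only modestly. To erase one, it would have to make up much of the Vibrio gate, which is unlikely for an organism that grows well in LB, and the single-strain controls would expose substantial debris or GFP loss.

I also wonder whether Vibrio could kill the reference strain, making the ratio reflect antagonism. Type VI killing needs sustained contact and is inefficient in mixed liquid culture. Its main genes also lie outside the array, so both strains should treat E. coli alike. For it to produce a false tie, it would have to nearly eliminate the reference or differ by just enough to cancel a growth cost. I have no reason to expect either.

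What would I see if the array cost essentially nothing? Both strains would shift against E. coli by the same amount, giving a ratio of 1.00. If it did cost something, the 1:400 dilution allows about 8.6 doublings, so a 5% growth disadvantage would move the final ratio by roughly 30%, which 30,000 events would readily resolve. A near-zero answer also makes sense to me: the array is about 3% of the genome, DNA synthesis is a small part of the cell's budget, and most cassettes are weakly expressed.

I would conclude that carrying the superintegron has no detectable net fitness cost in this LB competition at 37°C, with any cost or benefit larger than about 2% excluded at the stated confidence. That leaves room for smaller costs that could matter over evolutionary time, and for different effects in other environments.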